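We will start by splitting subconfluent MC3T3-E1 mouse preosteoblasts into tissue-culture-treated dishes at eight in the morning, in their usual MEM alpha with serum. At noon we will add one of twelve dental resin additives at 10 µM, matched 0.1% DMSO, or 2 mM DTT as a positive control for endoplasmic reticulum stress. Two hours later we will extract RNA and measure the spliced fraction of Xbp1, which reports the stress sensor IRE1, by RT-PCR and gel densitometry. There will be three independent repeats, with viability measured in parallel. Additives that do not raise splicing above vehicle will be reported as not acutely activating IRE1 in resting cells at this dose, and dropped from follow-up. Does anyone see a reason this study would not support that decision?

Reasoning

At noon these cells will be only four hours out of passaging, and at extraction only six. They will still be spreading, rebuilding adhesions, replacing cleaved surface proteins and laying down matrix. Fresh serum also stimulates translation. Much of this new protein passes through the endoplasmic reticulum, whose folding load is what IRE1 senses. Standard MEM alpha also contains ascorbate, which decays in culture, so fresh medium can abruptly alter procollagen processing in these collagen-producing cells.

Splicing in vehicle dishes may therefore be raised or drifting during the exposure. Matched controls share that disturbance, but subtraction cannot recover a response that it masks. The spliced fraction has a ceiling, and a modest additive effect is harder to detect against a high, variable baseline with gel densitometry and three repeats. DTT would not reveal the problem, because 2 mM is a strong enough stimulus to drive extensive splicing from almost any starting point. Viability would also look normal. Even if baseline splicing proved low, freshly replated cells would not fit the description of resting cells.

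The two-hour exposure is less troubling. IRE1 can splice Xbp1 within tens of minutes, and slower effects fall outside a claim about acute activation. Likewise, serum may bind hydrophobic additives and reduce their free concentration, but the conclusion is restricted to this dose under ordinary culture conditions. DMSO at 0.1% is low and matched, so it should not distort the comparison.

The consequential weakness is thus the interval between plating and dosing. It matters particularly because negative compounds are dropped, leaving no later experiment to catch a miss.

As scheduled, the study would not securely support that decision. The cells almost certainly will not be at rest, while the risk of concealing a real response is moderate and its size unknown. Seed them about two days ahead, at a density that keeps them subconfluent, and add the compounds in a small volume without changing the medium. The rest of the design can stand.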